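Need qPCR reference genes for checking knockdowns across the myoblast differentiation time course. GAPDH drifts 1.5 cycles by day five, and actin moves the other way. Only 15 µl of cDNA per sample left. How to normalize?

I'd normalize to the geometric mean of two or three validated genes, starting with Csnk2a2 and Ap3d1, which have performed well in C2C12 differentiation, plus Tbp, Rplp0 and Hprt as candidates. Drop GAPDH and actin, and don't rely on their opposite drifts cancelling out.

For checking knockdown, compare each sample with the control from the same day. Drift over time then largely cancels, although a knockdown that delays differentiation can still shift a reference.

To make the cDNA last:

1. Keep 5 µl in reserve and dilute the other 10 µl fivefold, assuming it is still undiluted. At 2 µl per 10 µl reaction, that gives about 22 wells after pipetting losses. Check on one sample first that your weakest target stays below about Cq 30, leaving room to measure knockdown.
2. Test primers on spare or pooled cDNA, looking for a single melt peak and 90 to 110% efficiency.
3. Screen the five candidates in duplicate on early, middle and day five samples, including controls and knockdowns. That uses ten wells from each screened sample.
4. Keep the best two or three, ideally varying by no more than about half a cycle at equal RNA input, with no trend by day or treatment. NormFinder or geNorm can settle close calls.
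5. Run those with your targets, keeping each day's controls and knockdowns on one plate. Subtract the mean reference Cq from the target Cq, which is equivalent to using the geometric mean, then calculate ΔΔCq against that day's control.

If all the candidates shift together, suspect RNA input or reverse transcription. If none holds steady across days, use those unaffected by knockdown within each day and report percent knockdown per time point. Spend any spare wells on myogenin to see whether differentiation itself has shifted.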